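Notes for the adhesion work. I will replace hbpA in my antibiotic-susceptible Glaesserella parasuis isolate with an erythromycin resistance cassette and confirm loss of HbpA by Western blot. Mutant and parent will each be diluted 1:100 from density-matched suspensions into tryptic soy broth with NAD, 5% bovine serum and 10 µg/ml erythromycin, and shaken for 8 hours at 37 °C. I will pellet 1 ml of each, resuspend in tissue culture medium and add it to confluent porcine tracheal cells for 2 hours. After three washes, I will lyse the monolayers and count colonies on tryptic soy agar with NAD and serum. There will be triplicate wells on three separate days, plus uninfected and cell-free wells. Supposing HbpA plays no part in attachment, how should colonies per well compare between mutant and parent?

Let's imagine we get a large difference between strains, with a convincing Western blot and clean control wells. Colony counts depend on how many live bacteria we add, so we trace the inoculum backwards. We matched densities before the eight-hour culture, but afterwards we simply took 1 ml of each.

Could losing HbpA slow growth? It might, although in rich broth with serum we would expect a modest effect, perhaps twofold as a rough guess. The broth itself matters much more. Both cultures contain 10 µg/ml erythromycin, and only the mutant carries resistance. That concentration should inhibit our susceptible parent, leaving it near its starting density or below while the mutant multiplies. Uninfected wells cannot reveal this, and cell-free wells may give few colonies for either strain.

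We should therefore expect far more colonies from the mutant, roughly tens to a hundred times more and possibly beyond, even though HbpA plays no part in attachment. It would falsely look as if HbpA hinders adhesion. To fix this, we grow both strains without erythromycin, since a chromosomal replacement needs no continued selection. We then match densities at the same growth phase just before infection, plate each inoculum and report the fraction adhering, which should be about equal.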